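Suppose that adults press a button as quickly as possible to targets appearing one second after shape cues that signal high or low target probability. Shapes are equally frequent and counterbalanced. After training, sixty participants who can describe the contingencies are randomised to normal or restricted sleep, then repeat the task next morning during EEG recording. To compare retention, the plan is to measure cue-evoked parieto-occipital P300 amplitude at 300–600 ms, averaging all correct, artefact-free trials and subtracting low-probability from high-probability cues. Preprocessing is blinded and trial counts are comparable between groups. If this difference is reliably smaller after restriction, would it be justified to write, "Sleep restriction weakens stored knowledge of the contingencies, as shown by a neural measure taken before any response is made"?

I need a smaller cue difference to mean weaker stored knowledge, so what else could produce it? The shapes are equally frequent and counterbalanced, which removes cue rarity and appearance. Randomising after training balances initial learning in expectation. Blinding and comparable trial counts deal with biased cleaning and unequal averaging.

The window closes 400 ms before the target, so the button press itself shouldn't contaminate correct trials. But preparation starts before a press. A high-probability cue invites attention and readiness, and the slow potentials accompanying these can overlap the P300 window. My subtraction therefore reflects both what people know and how strongly they use it at that moment, though labs report mixed results on whether the P300 difference tracks cue use from trial to trial.

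Would equal knowledge give an equal signal in both groups? One group is recorded while short of sleep, which I expect to reduce attention to cues and effortful anticipation. Subtraction removes a shift common to both cues, but it doesn't remove a change in scale. If responses of 8 and 4 µV both shrink by a quarter, their difference falls from 4 to 3 µV with memory untouched. Delayed responses could also move partly outside my fixed window.

Keeping only correct trials doesn't rescue this, because someone can ignore the cue and still press when the target appears. A participant could describe the contingencies perfectly that morning and show exactly the predicted reduction. Randomisation lets me attribute the effect to restriction, but restriction changes both the night's consolidation and the morning's alertness, and this recording can't separate them. A retention claim would need testing once alertness had recovered, with a direct probe of what people remember.

So I wouldn't write the proposed sentence. For this design I would write, "Sleep restriction reduced the P300 difference between high- and low-probability cues the next morning, which may reflect weaker retention or reduced use of intact knowledge."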